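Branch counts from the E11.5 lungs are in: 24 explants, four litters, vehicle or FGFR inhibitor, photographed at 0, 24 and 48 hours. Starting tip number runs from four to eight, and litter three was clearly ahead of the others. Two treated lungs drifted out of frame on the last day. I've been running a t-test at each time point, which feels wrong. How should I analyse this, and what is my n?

I'd fit one mixed model to all the counts, and make the treatment-by-time interaction your main test, since it asks whether the inhibitor changes the rate of branching. Separate t-tests ignore both the litters and the fact that you measured the same lungs repeatedly.

Your n is 24 explants (12 per group if evenly split) from four litters, provided each lung was treated separately and each litter contributed to both groups. If lungs shared medium, the well is the unit. If whole litters got one treatment, you have only two per group and need more litters.

Log the tip counts, so that you compare fold increases and allow for the different starting sizes. In R, with lmerTest loaded and time as a factor, use lmer(log(tips) ~ treatment * time + litter * time + (1 | explant)). The litter terms let litter three start ahead and grow faster, so keep it in. Check the residuals, then use emmeans to report the treated-to-vehicle ratio of fold increases at 48 hours, with its 95% confidence interval.

A good simpler alternative is to regress log tips at 48 hours on treatment, litter and log starting tips. It is easier to explain, but loses the two lungs that drifted. The mixed model keeps their 0 and 24 hour counts, so leave their last values blank and don't count partial images. As both were treated, check that they weren't detaching because they were dying, and see whether omitting them changes your conclusion.

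Plot each lung as a line, with one panel per litter, to show whether the effect holds in all four. If a reviewer wants litter as the unit, run a paired t-test on the litter means of log fold change, accepting that four pairs give little power.

Next time, pair lungs within each litter by starting tip number, randomise one of each pair to inhibitor, and count from coded images.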